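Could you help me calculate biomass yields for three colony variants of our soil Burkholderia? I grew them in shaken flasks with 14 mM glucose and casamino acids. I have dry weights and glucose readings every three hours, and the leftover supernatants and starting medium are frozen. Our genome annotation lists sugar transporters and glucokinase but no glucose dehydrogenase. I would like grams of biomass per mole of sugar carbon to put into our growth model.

First assay those frozen samples for gluconate, because your denominator depends on it. Even without an annotated glucose dehydrogenase, Burkholderia can leave about a third to nine-tenths of its glucose outside as gluconate and use it later. The fraction differs between variants, and the evidence is too narrow to supply a correction factor.

Calculate S = glucose + gluconate + any 2-ketogluconate, in mM. Divide biomass gained in g/L by 0.006 × [S(0) − S(t)]. Using glucose alone would understate yields wherever gluconate remains. Report a yield only once S has clearly fallen, and note that amino acids also build biomass.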